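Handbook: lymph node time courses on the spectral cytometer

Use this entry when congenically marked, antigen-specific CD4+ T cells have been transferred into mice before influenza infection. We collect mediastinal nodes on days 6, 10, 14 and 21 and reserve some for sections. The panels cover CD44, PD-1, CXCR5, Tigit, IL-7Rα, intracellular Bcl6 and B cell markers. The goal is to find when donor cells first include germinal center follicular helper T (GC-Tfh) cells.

Most people start by counting PD-1^hi CXCR5^hi Bcl6-positive cells. That dates GC-Tfh cells too early, because this gate fills by days 6–7, while GCs begin after day 7 and peak near day 14. Its early occupants have only the intermediate Bcl6 induced by dendritic cell priming. The far higher mature level requires B cells.

1. Count GC B cells and image GL7+ IgD-negative areas at every harvest, since T cell markers cannot establish that GCs exist.
2. Divide CD44^hi donor cells into CXCR5-negative, intermediate (PD-1+ CXCR5+) and high gates. Fix the boundaries so that days are comparable.
3. Record Bcl6 mean fluorescence intensity (MFI) in each gate and in naive host cells. This is essential because both early and mature cells score as positive.
4. Calculate (high-gate MFI − naive MFI) / (intermediate-gate MFI − naive MFI). Expect about 1 before GCs and well above 1 at their peak. Report raw MFIs too, because the denominator can shift.
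5. Assign the GC-Tfh label only when Bcl6 clearly exceeds the intermediate level and GCs are present. Confirm that the frequency of these cells tracks GC B cells, as it should for a GC population.
6. Once expansion subsides, split the intermediate gate, because it is mixed. Tigit+ IL-7Rα-negative cells lean toward GC-Tfh, and Tigit-negative IL-7Rα+ cells lean toward memory. Check that Bcl6 rises from Tigit-negative to Tigit+ to GC-Tfh cells. Skip this around day 7, when nearly all responders express Tigit.

Results differ among laboratories, so pilot the timing and fold change in our transfer system. Bcl6 may fall as GCs wane, and these population comparisons do not show that individual early cells become GC-Tfh.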